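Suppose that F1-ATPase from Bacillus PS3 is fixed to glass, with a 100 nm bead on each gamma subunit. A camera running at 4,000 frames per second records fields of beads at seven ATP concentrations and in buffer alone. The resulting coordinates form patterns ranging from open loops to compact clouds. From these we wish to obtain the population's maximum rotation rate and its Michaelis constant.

Write a centered position as z = x + iy = a·exp(2πivt) + n(t), with orbit radius a, speed v and noise n.

A ring appears only when a comfortably exceeds the noise. Choosing rings therefore selects on radius, and can exclude most rotors. If wide orbits are slower by a constant factor, Vmax shrinks by that factor while Km and fit quality survive. Drag might cause such slowing, though this is unproven. When a is small, noise produces false center crossings, so the unwrapped angle misses turns.

Now take the Fourier transform. Rotation puts power proportional to a² at +v alone, whereas noise without handedness has equal expected power at +f and −f. Thus forward minus reverse power, F − R, isolates rotation even within a cloud.

It follows that sum(F − R)/sum(F + R), taken above drift frequencies, identifies rotors. Begin with a threshold of 0.15 and tighten it against the buffer control. For sustained spinning well below 2,000 Hz, a Gaussian fitted to F − R is centered on v. Average these centers and fit mean speed = Vmax[ATP]/(Km + [ATP]).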